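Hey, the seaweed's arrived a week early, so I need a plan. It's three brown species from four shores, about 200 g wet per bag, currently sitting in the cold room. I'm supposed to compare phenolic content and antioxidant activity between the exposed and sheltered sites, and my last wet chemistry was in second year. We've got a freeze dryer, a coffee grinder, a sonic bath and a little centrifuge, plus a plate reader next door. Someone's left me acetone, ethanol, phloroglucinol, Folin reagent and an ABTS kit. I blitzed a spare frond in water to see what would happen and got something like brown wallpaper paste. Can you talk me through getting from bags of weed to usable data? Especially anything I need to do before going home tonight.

Get it frozen tonight. Pick off the hitchhikers, rinse briefly in cold water, blot and weigh. Bag individuals separately, ideally five per species per shore, taking the same part of each. Label and freeze them flat, at minus 80 °C if possible, though minus 20 will do.

Your wallpaper paste was mostly alginate, which dissolves in water but largely stays behind in 70% acetone. Try this on a spare frond first:

- Freeze dry to constant weight, usually two or three days. Grind in short bursts, cleaning between samples, and store airtight in the freezer.
- Add 1.5 mL of 70% acetone to 50 mg of powder. Sonicate for 15 minutes with ice in the bath, spin for five minutes and collect the liquid. Repeat twice, pool and make up to 5 mL.
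- Make phloroglucinol standards from 0 to 200 µg/mL. Try extracts diluted 5, 10 and 20 times in water, matching the standards' solvent. Diluting also matters because strong acetone attacks polystyrene plates.
- For phenolics, mix 20 µL of sample with 100 µL of tenfold diluted Folin. After five minutes, add 80 µL of 7.5% sodium carbonate, which you'll need to find. Leave for an hour or two in the dark, keeping the time consistent, and read at 765 nm. If it clouds, react in tubes and spin before plating.
- For ABTS, follow the kit with its Trolox standards and a solvent blank. Check the instructions early, as some need the radical prepared overnight.

If extracts are still gummy, chill and spin again, or try 80% acetone. Run triplicate wells, mix sites across batches, and put one pooled extract on every plate to catch drift.

Report phloroglucinol and Trolox equivalents per gram dry weight. Average the wells, then model species, exposure and their interaction, with shore as a random effect. Shores are your true replicates for exposure, so with only four, plot each and emphasise effect sizes.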